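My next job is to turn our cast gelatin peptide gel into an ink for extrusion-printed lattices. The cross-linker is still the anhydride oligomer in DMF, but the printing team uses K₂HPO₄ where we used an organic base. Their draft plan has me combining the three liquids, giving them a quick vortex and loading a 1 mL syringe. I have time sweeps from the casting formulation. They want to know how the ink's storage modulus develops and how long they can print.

Before measuring a printing window, I need a uniform ink. The draft is unlikely to give me one, because concentrated phosphate causes precipitation in the peptide solution and the oligomer would start linking chains before it cleared. My sweep would then describe a weak, badly mixed material.

It is tempting to hold back the base as a trigger at the printer. I have no direct test of that order, but it would again make dissolution compete with cross-linking. The oligomer has to be my trigger.

For extra working time, I want about 104 mM phosphate before the oligomer goes in. That means 100 µL of 0.52 M K₂HPO₄ in 400 µL of 37.5% (w/v) peptide. These two get at least 30 s of thorough mixing, and I go no further until they are completely clear. Time zero is the addition of 500 µL of 7% oligomer. I then vortex for 5 s and load.

Phosphate gels set more slowly, so our old timings won't transfer. I will run a fresh sweep at printing temperature and extrude test lines to find the usable window.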